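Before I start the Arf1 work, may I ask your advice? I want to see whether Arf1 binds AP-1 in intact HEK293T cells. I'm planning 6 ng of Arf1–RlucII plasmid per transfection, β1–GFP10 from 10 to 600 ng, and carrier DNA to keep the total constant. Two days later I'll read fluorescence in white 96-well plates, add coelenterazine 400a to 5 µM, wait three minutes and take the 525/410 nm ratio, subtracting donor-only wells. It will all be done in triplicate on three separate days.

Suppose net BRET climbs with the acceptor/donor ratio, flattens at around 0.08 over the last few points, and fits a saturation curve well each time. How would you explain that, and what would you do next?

Let's follow the light. RlucII emits near 410 nm, and GFP10 within about 10 nm takes some of that energy. Donor-only subtraction removes spillover, while substrate decay largely cancels in the ratio.

Could we be seeing random collisions? With so little donor and measured acceptor still rising, those should give a roughly straight line. They could flatten if both proteins crowded onto limited Golgi sites, which we can't exclude, but AP-1 reaches those sites largely by binding Arf1.

Now let's follow β1. It needs endogenous partners to form AP-1, so surplus protein may fluoresce without joining a complex. That could well help set the plateau, and cytosolic Arf1-GDP dilutes the signal too. We therefore can't read the midpoint as an affinity or 0.08 as a bound fraction.

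Our likeliest explanation is specific, saturable association of Arf1 with β1-containing AP-1, although BRET alone doesn't prove direct contact. Next we compare wild-type Arf1 with Q71L and T31N at matched expression, expecting a stronger signal from the GTP-locked form and a weaker one from T31N or after brief brefeldin A. Because those also change membrane recruitment, we add an unrelated Golgi-targeted GFP10, which should give much less BRET.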